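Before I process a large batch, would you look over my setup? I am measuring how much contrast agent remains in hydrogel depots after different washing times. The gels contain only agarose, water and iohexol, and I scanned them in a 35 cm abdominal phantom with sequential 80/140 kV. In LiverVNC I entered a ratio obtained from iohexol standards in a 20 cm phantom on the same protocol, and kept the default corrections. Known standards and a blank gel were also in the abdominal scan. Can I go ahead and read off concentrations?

Yes, you can. The setting that sometimes causes trouble is the iodine beam-hardening correction, which takes the entered ratio as a head-sized iodine value and adapts it to the object. When the target is calcium, it adapts too far, giving abdominal readings about a fifth low in sequential scans and potentially saturated ones in split-filter scans. It also counts size twice if the ratio was measured in a body phantom.

Your signal comes from the iodine in iohexol, and your ratio comes from a head-sized phantom scanned with the same technique. That is exactly what the software expects, so leave the correction on and keep your ratio.

Process the batch with basis materials suited to the watery gel. Place a region of interest inside each depot, away from its edges, and record the mean iodine concentration. As routine quality control, confirm that the standards return their known values and that their virtual non-contrast attenuation is close to the blank's. Then plot the remaining iodine against washing time.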